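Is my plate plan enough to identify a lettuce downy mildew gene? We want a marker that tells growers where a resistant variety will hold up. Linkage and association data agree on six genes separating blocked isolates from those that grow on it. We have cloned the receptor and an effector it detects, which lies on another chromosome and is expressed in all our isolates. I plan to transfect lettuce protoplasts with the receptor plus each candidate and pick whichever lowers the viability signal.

Add wells containing receptor, known effector and candidate together. If that effector is intact in the isolates that grow, something may be suppressing the response to it. Both maps would then point to the suppressor, because that is what varies. Your pairs would miss it, as they provide no death to prevent.

Clone each candidate from both isolate classes, omitting signal peptides if the receptor is intracellular. Measure receptor alone (B), confirm killing by receptor plus effector (D), and measure that pair with each allele (S). Keep effector DNA constant and balance the mixtures with a neutral plasmid. Run your planned pairs alongside, since ordinary recognition remains possible, and include matching wells without receptor to catch toxicity or reporter effects.

Within each protoplast batch, calculate (S − D)/(B − D). You want a gene whose allele from growing isolates restores signal, even partly, while the other allele does not, and neither changes the baseline. Overexpression can mislead, so check that those alleles predict your isolate scores before designing the marker.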